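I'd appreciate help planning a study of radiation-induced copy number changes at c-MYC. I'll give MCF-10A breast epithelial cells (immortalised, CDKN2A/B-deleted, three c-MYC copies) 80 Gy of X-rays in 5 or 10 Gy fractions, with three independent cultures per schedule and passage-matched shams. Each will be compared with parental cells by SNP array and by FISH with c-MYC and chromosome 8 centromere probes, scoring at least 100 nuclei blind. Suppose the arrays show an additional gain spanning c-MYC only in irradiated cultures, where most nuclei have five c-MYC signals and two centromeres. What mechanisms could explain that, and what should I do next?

Let's first check what our measurements assume. Array calling works best on uniform, mostly diploid material, whereas our cells start with three c-MYC copies and may become mixed. But MCF-10A is near-diploid, we compare against the parent, and five versus three gives an ideal log2 ratio of about 0.74. With most cells affected, that should survive dilution and signal compression.

FISH assumes one spot per copy, so could replication or genome doubling fool us? Replication doublets wouldn't consistently give five signals only after irradiation. Doubling would give six signals and four centromeres, with no regional array gain. Neither fits.

We should also separate making a gain from selecting it. The shams argue against ordinary culture drift, but repeated killing and regrowth could enrich either a new rearrangement or a rare existing one. That affects the mechanism while leaving the gain real.

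So we have a regional gain of two copies associated with irradiation. Misrepaired double-strand breaks could produce tandem duplications or unbalanced translocations. An 8q isochromosome, breakage-fusion-bridge cycles or further rearrangement of the chromosome carrying the existing extra copy could also contribute, followed by clonal expansion. A steady count of five makes extrachromosomal DNA less likely. Next we do metaphase FISH with chromosome 8 paint alongside the parent to locate the copies, compare array boundaries across cultures, and sequence the junctions. Different new junctions would support independent events, while an identical one would suggest a pre-existing clone, which we can seek in parental DNA by digital PCR.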